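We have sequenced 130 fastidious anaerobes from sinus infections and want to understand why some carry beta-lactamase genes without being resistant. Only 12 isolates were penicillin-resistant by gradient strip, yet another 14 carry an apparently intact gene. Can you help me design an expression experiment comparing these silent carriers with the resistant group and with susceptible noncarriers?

Some of your silent carriers may actually be resistant. Strips tend to underestimate penicillin MICs in fastidious anaerobes, so 12 is probably an undercount, though by how much is not well established. Before extracting RNA, test the collection by agar dilution on supplemented Brucella blood agar, reading after 48 hours anaerobically against the same breakpoint. The 118 apparently susceptible isolates matter most, including the noncarriers you want as controls. Rechecking only the resistant 12 would expose no misses. Rebuild your groups from those MICs, and compare expression only if susceptible carriers remain.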